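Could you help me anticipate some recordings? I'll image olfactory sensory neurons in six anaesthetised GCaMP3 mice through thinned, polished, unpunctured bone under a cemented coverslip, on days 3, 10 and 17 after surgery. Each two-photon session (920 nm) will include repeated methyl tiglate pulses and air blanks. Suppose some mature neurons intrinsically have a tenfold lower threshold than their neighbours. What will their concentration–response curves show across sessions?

The sensitive neurons should have curves shifted about one log unit towards lower concentration, and the same cells should keep that advantage on days 3, 10 and 17. They will respond to weak pulses that leave their neighbours silent. At higher concentrations the neighbours will join in, while the sensitive cells will probably level off sooner, though not necessarily at a larger maximum. Air blanks should give little or no response.

Sensitivity depends largely on the receptor a neuron expresses, which stays fixed once it matures. Mature olfactory neurons typically live a month or longer, so you should be able to follow most across your two-week span, losing some to normal turnover.

Could the window cloud or disturb the tissue enough to hide this? Your bone is unpunctured, which limits injury, and polishing it and cementing on a coverslip help to keep it clear. Modest clouding would dim neighbouring cells together. Expressing responses as ΔF/F largely removes that change in brightness, leaving somewhat noisier curves in about the same position on the concentration axis. To erase a tenfold gap, the window would have to deteriorate badly or selectively alter one set of intermingled neurons, and neither is likely with this preparation. Blood vessels and the pattern of cells should let you find the same neurons again.

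Expect amplitudes to vary somewhat between sessions with breathing and anaesthetic depth, which neighbouring cells also share. GCaMP3 misses very weak activity, so the measured separation may not be exactly tenfold. Run your pulses over roughly three log units of concentration to bracket both groups, fit each cell in each session, and compare its threshold and half-maximal concentration with those of its neighbours. You should see two separated sets of curves, in the same order each week.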